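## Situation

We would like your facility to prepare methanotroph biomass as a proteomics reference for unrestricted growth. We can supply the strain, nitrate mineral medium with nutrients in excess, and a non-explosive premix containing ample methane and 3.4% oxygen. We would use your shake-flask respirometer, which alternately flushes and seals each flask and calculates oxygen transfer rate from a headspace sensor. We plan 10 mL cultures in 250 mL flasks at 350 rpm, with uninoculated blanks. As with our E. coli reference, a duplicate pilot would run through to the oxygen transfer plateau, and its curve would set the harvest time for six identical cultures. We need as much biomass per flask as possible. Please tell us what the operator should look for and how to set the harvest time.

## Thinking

Harvesting as the curve levels off would give plenty of biomass, so let's ask what the levelling would mean. With nutrients and methane in excess, exhaustion is unlikely, and running out of substrate would usually make respiration fall. A flat top more probably means that the flask cannot deliver oxygen any faster.

Would 10 mL at 350 rpm protect us? In air, I would expect a capacity of roughly 60 to 80 mmol per litre per hour, depending on shaking diameter. Your gas has a sixth as much oxygen, giving perhaps 10 to 13. Methanotrophs also need oxygen for methane oxidation itself, so a thin culture could reach that ceiling. It would then keep growing, roughly linearly, with an oxygen-limited proteome. Both pilots would agree beautifully, and the blanks would reveal nothing.

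I also wonder about the sealed phases. The headspace holds about 0.3 mmol of oxygen, and five minutes at that ceiling consumes about 0.01 mmol. That is too little to matter, so I would leave the cycle alone.

Could we harvest just before the plateau, then? Saturation with your gas gives only about 40 µM dissolved oxygen, and at ninety percent of capacity about 4 µM remains. That risks changing expression before the curve looks flat. At half capacity we keep about 20 µM, which is probably adequate, although I don't know this strain's oxygen affinity. The pilot is therefore useful for locating the ceiling and the exponential stretch well beneath it.

The operator should plot the logarithm of the pilot's oxygen transfer rate against time and identify the straight section. Each production flask should then be harvested and chilled promptly when its own reading reaches half the pilot plateau, or lower if the pilot bends earlier. Using the live reading keeps differences in lag from carrying a flask too far.

I am fairly confident this will give exponential cells, though probably only a few milligrams dry weight per flask. If you need more, we will pool additional flasks harvested at that same point.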